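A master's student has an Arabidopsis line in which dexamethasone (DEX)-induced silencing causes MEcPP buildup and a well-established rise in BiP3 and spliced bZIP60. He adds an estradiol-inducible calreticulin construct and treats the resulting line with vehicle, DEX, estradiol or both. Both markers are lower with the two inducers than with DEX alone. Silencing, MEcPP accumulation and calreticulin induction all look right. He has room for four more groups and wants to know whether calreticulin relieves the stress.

**Question 1. Do his results show that calreticulin lowers the response?**

They do not. Every seedling induced to make calreticulin was also exposed to β-estradiol, which can dampen these MEcPP-triggered markers in plants lacking the estradiol-responsive XVE system altogether. Silencing and MEcPP can stay unchanged when this happens, so his checks would all pass. His estradiol-only group cannot settle the matter, because it had no stress response to suppress. The parent given both inducers belonged in his first experiment, ahead of either unstressed group.

**Question 2. How should he set up the next run?**

He should grow four replicated groups together, matching doses and timing:

1. The parent gets DEX and estradiol's solvent.
2. The parent gets DEX and estradiol.
3. The calreticulin line gets DEX and estradiol's solvent.
4. The calreticulin line gets DEX and estradiol.

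An empty-vector line in the silencing background could stand in for the parent and would also account for XVE activation. He should germinate seeds without estradiol, which can stunt seedlings, then apply the lowest dose for the shortest time that dependably induces calreticulin. He should confirm similar silencing in every group.

**Question 3. How does he calculate and interpret the answer?**

For each marker, he computes y = Ct(reference) − Ct(marker) per replicate and averages by group. Estradiol's log2 effect is y2 − y1, and calreticulin's is (y4 − y3) − (y2 − y1). He tests the latter as the genotype × estradiol interaction in a two-way ANOVA and gives its confidence interval. A clearly negative value supports suppression, a clearly positive one supports enhancement, and matching drops point to estradiol. A gap between groups 1 and 3 suggests leakiness or an insertion effect.

This run says nothing about unstressed plants. Evidence on estradiol's action is also narrow, with mechanism and dose dependence unresolved, so he must rely on his own parental measurements. If estradiol nearly erases the response, or long exposure is necessary, he should compare independent constitutive overexpressors with the parent.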